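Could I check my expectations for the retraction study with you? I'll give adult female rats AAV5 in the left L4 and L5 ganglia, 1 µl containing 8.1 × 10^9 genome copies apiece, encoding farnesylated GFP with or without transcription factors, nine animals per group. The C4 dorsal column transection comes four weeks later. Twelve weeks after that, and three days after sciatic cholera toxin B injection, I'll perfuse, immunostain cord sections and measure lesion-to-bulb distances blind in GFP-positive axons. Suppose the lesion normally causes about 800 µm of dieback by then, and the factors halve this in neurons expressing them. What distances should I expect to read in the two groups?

The first thing I notice is that these neurons will carry AAV and membrane-targeted GFP for sixteen weeks, so I wonder whether that could cause dieback by itself. To shift your numbers, it would have to add hundreds of micrometres of retraction. But roughly 8 × 10^9 genome copies is an ordinary dose for a rat ganglion, and AAV5 with GFP is generally well tolerated there over months. Any injection injury is centimetres from C4 and has four weeks to settle. Both groups also get the same dose and reporter, so a small effect would be shared and wouldn't create a difference between them. I wouldn't adjust the prediction for it.

Then, since you're measuring GFP-positive axons and the vector carries the factors along with the GFP, untransduced neurons won't dilute the effect. Cholera toxin B will help confirm that you're following ascending sciatic afferents.

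So I'd expect about 800 µm with GFP alone and about 400 µm with the factors. Individual bulbs will scatter widely, so average within each rat and compare nine against nine.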